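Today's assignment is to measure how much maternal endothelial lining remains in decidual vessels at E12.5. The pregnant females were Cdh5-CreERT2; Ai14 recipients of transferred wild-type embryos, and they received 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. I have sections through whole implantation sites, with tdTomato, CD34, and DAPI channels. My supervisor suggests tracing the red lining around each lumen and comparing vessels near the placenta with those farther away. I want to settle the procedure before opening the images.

My first question is whether any red lining could be trophoblast. That happens when the conceptus carries this driver and reporter. An E10.5 pulse then labels invasive trophoblast around decidual vessels, as well as sinusoidal giant cells and MCT1-positive syncytiotrophoblast layer I, while sparing MCT4-positive layer II. In those pregnancies, a red border around maternal blood need not be endothelium.

These embryos, however, are wild type and were transferred. Trophoblast derives from the embryo, so it has neither Cre nor Ai14. Only the recipient's cells can turn red, and my supervisor's approach is sound. I will proceed as follows.

1. I will choose comparable central sections from each implantation site and fix the near and far distance bands before scoring.
2. I will check induction in uterine vessels well away from the placenta, dividing red, CD34-positive lining cells by all CD34-positive lining cells. This is the ordinary efficiency check for an inducible reporter, since endothelium that escaped recombination could resemble a gap.
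3. I will select decidual vessels by their lumens, so that those with little red lining are still included, and apply one background-based threshold to images acquired with the same settings.
4. I will trace each lumen's perimeter and the length covered by flat tdTomato-positive cells, ignoring free cells in the blood.
5. I will calculate coverage as red lining length divided by total perimeter, and report induction efficiency beside it. Where induction is patchy, the existing CD34 channel will help me interpret gaps.
6. I will average within each distance band for each implantation site, then compare bands with the recipient female as the biological replicate.

There is no reason to add syncytial stains or correct for trophoblast fluorescence. I can read the red lining as maternal endothelium and start tracing this afternoon.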